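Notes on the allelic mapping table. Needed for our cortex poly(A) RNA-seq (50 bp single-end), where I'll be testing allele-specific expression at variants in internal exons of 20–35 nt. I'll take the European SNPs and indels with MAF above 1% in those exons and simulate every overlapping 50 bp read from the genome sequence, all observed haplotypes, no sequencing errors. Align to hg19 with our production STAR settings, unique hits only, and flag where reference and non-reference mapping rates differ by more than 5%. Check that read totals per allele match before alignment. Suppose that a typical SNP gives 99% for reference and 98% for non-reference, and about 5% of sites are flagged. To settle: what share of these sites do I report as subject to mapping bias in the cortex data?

The obvious reading is that about 5% of sites are biased, with a negligible one-point difference at a typical SNP. That requires the simulated reads to resemble the cortex reads.

Here they don't. A 50 bp read cannot fit inside a 20–35 nt exon, so every mature mRNA read covering these variants crosses at least one junction. Every simulated read instead includes at least 15 bases of intron and aligns contiguously. STAR must place the real reads using short exon segments, where one mismatch or indel can tip it towards soft-clipping or a missed junction. Bias could well be greater, and the different flanking sequence also changes which reads map uniquely. Equal allele totals before alignment test none of this.

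Repeat the simulation from spliced, cortex-expressed isoforms with each haplotype, using production STAR settings and junction annotation. Count a read as recovered only if it maps correctly with the variant unclipped.

No share can be reported for cortex yet. The 5% describes unspliced reads, and the transcript simulation must supply the figure.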